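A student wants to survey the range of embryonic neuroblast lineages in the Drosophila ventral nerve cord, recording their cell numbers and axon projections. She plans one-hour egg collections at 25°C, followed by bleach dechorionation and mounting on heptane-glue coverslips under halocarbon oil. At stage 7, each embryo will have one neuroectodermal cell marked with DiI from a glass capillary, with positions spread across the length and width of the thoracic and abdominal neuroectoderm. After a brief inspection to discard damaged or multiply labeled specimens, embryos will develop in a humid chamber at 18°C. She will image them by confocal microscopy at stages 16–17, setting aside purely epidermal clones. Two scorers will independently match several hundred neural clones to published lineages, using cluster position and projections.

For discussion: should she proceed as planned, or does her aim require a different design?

Everything she scores depends on dye placed on one cell ending up in that cell's descendants and nowhere else. At stage 7, the neuroectoderm is still at the surface and neuroblasts have yet to delaminate, so the precursors are accessible. DiI stays in membranes, is shared at division and rarely passes between intact cells. Accidentally marking two neighbours is the likelier route to a false clone, and her initial inspection addresses that.

Could the label fade before she reads it? Division dilutes it, but these lineages contain at most a few dozen cells, and the embryo does not grow appreciably. DiI also spreads along axons, which suits her aim. Illuminating it can damage cells, but the early inspection is brief and confocal imaging comes at the end. Halocarbon oil admits oxygen while limiting drying, and 18°C simply slows development, which is harmless when she stages by morphology.

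Some labelled cells will become epidermis, which costs effort without distorting the neural clones. Some progeny will die, and their labelled debris may be engulfed, but fragments generally look different from intact cells. Her counts will describe cells surviving at stages 16–17, which is a reasonable measure for this survey. Migrating glia and outgoing motor axons carry the dye with them, so they remain traceable.

I also wonder whether whole lineages could be missed. With roughly thirty neuroblasts per hemisegment, several hundred clones give around ten per type on average. Sampling will be uneven, but spreading positions across both axes should capture most types. She does not see each parent neuroblast's identity directly, yet position and projections are distinctive enough for matching to known lineages.

I think she should proceed as planned, and I am fairly confident the design suits her aim. The remaining risk is that a few lineages will be thinly sampled, which would not justify a different method.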